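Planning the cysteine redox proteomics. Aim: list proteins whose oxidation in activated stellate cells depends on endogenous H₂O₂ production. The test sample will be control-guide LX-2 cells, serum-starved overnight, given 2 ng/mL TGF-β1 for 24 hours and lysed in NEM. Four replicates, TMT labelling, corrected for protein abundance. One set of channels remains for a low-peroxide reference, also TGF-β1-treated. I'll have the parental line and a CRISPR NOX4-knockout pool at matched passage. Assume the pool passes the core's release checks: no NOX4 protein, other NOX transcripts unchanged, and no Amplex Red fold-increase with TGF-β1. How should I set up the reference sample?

The knockout pool is the natural candidate, since parental cells given TGF-β1 should make as much peroxide as my test sample. Adding catalase to them would mainly clear extracellular peroxide, while diphenyleneiodonium would hit many flavoproteins. Neither looks cleaner. Editing and selection are reasonably matched by the control guide, and using a pool avoids the quirks of one clone.

Could the knockout simply activate less? Possibly, because NOX4 feeds into TGF-β signalling. But that would itself be a downstream consequence of losing the enzyme, and I am correcting for protein abundance. It means my list will include indirect dependence, which the aim allows. Oxidation during lysis should also be comparable if both arms go straight into NEM.

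What do the release checks actually establish, though? Absent protein confirms the knockout, and unchanged transcripts argue against induction of another NOX. The Amplex Red result only says that TGF-β1 doesn't raise peroxide above the pool's own baseline. It doesn't say that baseline is low. Cells that have spent weeks adapting could have more mitochondrial leakage or weaker clearance, sit at a constantly high level, and pass all three checks. My TMT ratio compares treated knockout with treated control, and none of the checks measures peroxide across that pair. If their levels were similar, I would lose real targets, and if the knockout were higher, I could read changes backwards.

That gap is cheap to close before spending the last channels. I'll set up four replicates of the knockout pool with the same overnight starvation, 24 hours of 2 ng/mL TGF-β1 and NEM lysis. Before labelling, I'll measure sister wells of both treated lines on one Amplex Red plate, as absolute, catalase-sensitive peroxide per cell against a standard curve. I think the pool will probably be lower, and it gets the channels only if it clearly is. The resulting list will describe the NOX4-dependent share of peroxide-driven oxidation, since other sources remain in both samples.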